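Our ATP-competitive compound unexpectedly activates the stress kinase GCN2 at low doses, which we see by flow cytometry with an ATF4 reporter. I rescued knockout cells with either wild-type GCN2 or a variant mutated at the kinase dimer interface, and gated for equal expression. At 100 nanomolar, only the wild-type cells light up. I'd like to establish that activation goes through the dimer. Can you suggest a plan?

Start by checking that the variant still binds your compound. Interface mutations can weaken binding at the ATP pocket, as happens in BRAF, and dark cells would then say little about dimers. Whether your GCN2 variant behaves this way needs testing.

Measure the compound's Kd on both purified kinase domains, for instance by surface plasmon resonance. If the variant's is higher, extend your doses accordingly and verify matching occupancy in cells. A silent reporter supports your model only once drug binding is preserved and dimers are demonstrably lost.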